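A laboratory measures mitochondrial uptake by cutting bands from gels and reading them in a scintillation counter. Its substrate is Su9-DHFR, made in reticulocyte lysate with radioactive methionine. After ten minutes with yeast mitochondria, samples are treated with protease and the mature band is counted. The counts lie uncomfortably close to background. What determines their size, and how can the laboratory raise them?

Start with N precursor molecules. A fraction r survives preparation, a fraction c of those remains competent for delivery, and a fraction p of those enters during the pulse. With m methionines per mature protein and k counts per methionine, the net signal is

S = N × r × c × p × m × k.

For equal portions of one translation, N, m and k cancel:

S(treated) / S(untreated) = recovery × competence ratio × entry ratio.

Ammonium sulfate precipitation and 8 M urea are meant to raise p by unfolding DHFR. However, recovery cannot exceed one, and strong presequences probably lose lysate targeting factors, lowering c. The product can therefore fall below one.

Preserve r and c by adding untreated, undiluted lysate last to prewarmed, energised mitochondria and mixing immediately. Then titrate lysate and mitochondria until S plateaus.

The mechanism is less certain for Su9 than for Oxa1, so measure the ratio yourself. Subtract counts from controls lacking membrane potential, since external folded DHFR can resist protease. Denature only if the ratio reproducibly exceeds one.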